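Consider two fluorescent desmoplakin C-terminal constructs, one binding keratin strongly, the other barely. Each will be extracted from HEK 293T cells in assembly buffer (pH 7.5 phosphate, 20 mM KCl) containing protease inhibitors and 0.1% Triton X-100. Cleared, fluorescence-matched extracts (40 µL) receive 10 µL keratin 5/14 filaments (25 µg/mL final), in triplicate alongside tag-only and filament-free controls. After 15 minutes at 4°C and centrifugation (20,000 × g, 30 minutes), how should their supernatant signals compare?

Let's follow the fluorescence out of the cells. Some strong binder may stay with endogenous intermediate filaments and be lost during clearing, but we match fluorescence afterwards, so that mainly costs yield. Adding filaments or buffer then dilutes every extract equally.

Now each construct is either free or filament-bound, and the bound portion leaves the supernatant only if the filaments sediment. Could the extract dissolve them? We have 0.08% Triton after mixing, and keratin filaments routinely survive 1% Triton with high salt. Proteolysis or phosphorylation would have to dismantle much of the network, which is unlikely during a short, cold incubation with protease inhibitors and diluted ATP. K5/K14 also bundles readily in salt, helping it pellet in this spin.

Could we run out of sites? We have 1.25 µg keratin in 50 µL, roughly 0.2 µM heterodimer. A large excess of construct would shrink the fractional depletion, but fluorescence is readily measured at nanomolar levels, so we would suspect this only with very concentrated extracts. Finally, any construct that aggregates or sticks to the tube also disappears from its filament-free control, while the tag-only sample reports nonspecific trapping.

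We therefore expect the strong binder to leave a clearly lower supernatant signal than the weak binder. The weak binder should stay near its filament-free value, and the tag alone should be essentially unchanged. For each construct, one minus the ratio of supernatant signals with and without filaments estimates the fraction bound.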